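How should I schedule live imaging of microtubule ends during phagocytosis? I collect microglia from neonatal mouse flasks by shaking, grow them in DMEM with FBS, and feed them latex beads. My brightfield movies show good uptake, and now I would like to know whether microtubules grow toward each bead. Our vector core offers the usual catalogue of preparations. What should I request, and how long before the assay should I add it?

The tracks you want come from tagged peptides gathering at growing tips, and they show best against a dim cytoplasm. Request single-stranded AAV-DJ carrying a CBh-driven eGFP plus-tip peptide. Add 5 × 10^4 genomes per cell just two days before the beads. Despite microglia's reputation, expect modest, even labeling by then, without measurable inflammatory marker induction. An evolved capsid and a week's incubation would add cost and age your cultures. Not every lab finds this, so try a spare dish first, counting labeled cells and checking inflammatory transcripts against an untreated dish.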